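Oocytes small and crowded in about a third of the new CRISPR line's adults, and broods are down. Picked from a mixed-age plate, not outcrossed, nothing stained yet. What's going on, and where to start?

Assuming these are C. elegans, small, crowded oocytes can arise with or without excess Ras/ERK signaling, but first exclude age: sperm-depleted adults stack compressed oocytes. The edit could also reduce sperm, or you could have a segregating background mutation.

1. Pick 30 L4s each from the line and its parent, and score by DIC after 24 hours at 20 °C. Genotype affected and normal animals, and count broods from ten more. If the phenotype disappears, it was probably age.
2. Start outcrossing now, at least twice, and check an independent allele.
3. Mate affected animals to wild-type males. Rescue points to sperm.
4. If it persists and tracks with the edit, stain gonads with DAPI and anti-dpMPK-1, comparing each region with wild type. Ras-driven small oocytes are linked to premature activation in early pachytene, and extra staining in the loop alone doesn't establish excess signaling. Then test suppression by partial mpk-1 RNAi. If ERK looks normal, check for reduced germline apoptosis.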